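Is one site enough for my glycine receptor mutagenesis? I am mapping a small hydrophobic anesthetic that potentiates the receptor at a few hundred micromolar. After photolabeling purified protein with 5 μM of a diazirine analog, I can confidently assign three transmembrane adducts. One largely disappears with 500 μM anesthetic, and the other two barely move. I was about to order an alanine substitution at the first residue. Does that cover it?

Start with that site, but keep the other two as unresolved. A weak anesthetic can lose the competition to a tighter-binding analog even at 100-fold excess, or both molecules may fit in one cavity. The direct evidence for such missed sites is thin and their frequency is unknown, so check whether your selection rule keeps any independently established site in your receptor.

Your most useful next experiment is a probe titration across its active range, such as 3, 10, 30 and 100 μM. For each peptide, calculate labeled area/(labeled area + unlabeled area). Labeling that appears early and levels off favors a binding site, whereas a steady linear rise suggests weak or nonspecific contact. Repeat the competition at your lowest measurable probe concentration. If a reproducible, saturating site still resists, pursue it when structural, simulation or functional evidence supports a pocket.

Also widen your primer order. The anesthetic may sit one or two helical turns from the adduct, so dock both ligands in the potentiated conformation and mutate the lining. Measure glycine responses as well as potentiation. Leftover potentiation is a reason to revisit the other candidates.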